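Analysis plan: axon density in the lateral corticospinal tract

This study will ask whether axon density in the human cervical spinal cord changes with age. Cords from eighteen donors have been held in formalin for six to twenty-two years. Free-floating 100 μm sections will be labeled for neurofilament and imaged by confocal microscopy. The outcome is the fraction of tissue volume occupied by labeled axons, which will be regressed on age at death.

Staining will be validated before any regression. One primary incubation can leave the core of long-fixed tissue unlabeled, and those axons would be scored as absent.

Sections will first receive 18–24 hours of ultraviolet exposure in PBS to suppress autofluorescence. The default schedule will be three successive 72-hour incubations at 4 °C with agitation, each in newly diluted primary at 1:250. Washing and two separate two-hour applications of secondary will follow. Neither retrieval nor clearing will be used.

Renewing the primary often restores deep labeling in archived human brain, but the evidence is mainly descriptive and does not cover cord. We will therefore compare one, two and three incubations on serial sections, including the longest-stored cord and no-primary controls, under fixed acquisition settings. Background-corrected intensity will be plotted through each stack. A central minimum will be read as probable incomplete penetration, and a steady decline as probable optical attenuation. The fewest incubations yielding uniform, recognizable axons will be applied to all donors. If three are insufficient, we will change the antibody.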